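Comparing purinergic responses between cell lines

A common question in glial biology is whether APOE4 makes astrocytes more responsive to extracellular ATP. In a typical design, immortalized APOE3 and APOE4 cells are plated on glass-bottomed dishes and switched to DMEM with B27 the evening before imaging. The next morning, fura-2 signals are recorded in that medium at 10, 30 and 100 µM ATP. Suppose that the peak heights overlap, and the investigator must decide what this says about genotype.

Overlap in B27 cannot establish that the genotypes behave alike. Immortalized APOE3 cells give less than half the APOE4 peak in complete serum, but catch up within minutes when serum or its lipoproteins are removed. The change lasts overnight, and B27 does not prevent it.

Make the primary comparison with 10% fetal bovine serum present from the post-loading wash through ATP delivery. Run separate dishes given lipoprotein-deficient serum five minutes beforehand. This behavior rests on a single pair of lines, so use those dishes to verify that only APOE3 responses grow.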